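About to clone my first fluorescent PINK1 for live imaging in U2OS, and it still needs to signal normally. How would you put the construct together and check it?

I'd put the fluorescent protein on the C terminus of full-length human PINK1. The N terminus carries the mitochondrial targeting sequence and is cleaved during import, so a tag there can disrupt targeting or be lost. Keep a Kozak sequence, remove the PINK1 stop codon, and add a flexible glycine/serine linker of 10 to 15 residues followed by mNeonGreen or mEGFP. HaloTag with a far-red dye is a good alternative if the signal is dim or you need the green channel.

Keep expression low, because excess PINK1 can accumulate and recruit Parkin without damage. I'd use a doxycycline-inducible lentiviral vector and titrate about 10 to 500 ng/mL overnight, choosing the lowest dose you can image. A weak constitutive promoter is simpler, while a knock-in is best for native levels but will be faint. Make untagged and kinase-dead (D384A) versions alongside, and sequence each whole plasmid.

Validate in PINK1 knockout cells, ideally U2OS, since endogenous protein can hide a dead fusion. Treat with DMSO or 10 µM CCCP for 1 and 3 h, then blot for PINK1 and pSer65-ubiquitin. You want little full-length fusion at rest, accumulation near 90 kDa after treatment, and phospho-ubiquitin comparable to untagged PINK1 at similar expression. The kinase-dead version should accumulate without signalling. Blot for the tag too, to catch free fluorescent protein.

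Next, add mCherry-Parkin, as U2OS have little of their own, and check that it reaches mitochondria within about an hour, keeping pace with the untagged control. If the fusion lags, try a longer linker or another tag.

Image at 37°C with low light and a matrix-targeted fluorescent protein as your marker, since TMRM disappears on depolarization. Expect almost no PINK1 signal at rest, because it is constantly degraded. Set exposure on treated cells, and avoid sorting for the brightest untreated ones, which selects for overexpression.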